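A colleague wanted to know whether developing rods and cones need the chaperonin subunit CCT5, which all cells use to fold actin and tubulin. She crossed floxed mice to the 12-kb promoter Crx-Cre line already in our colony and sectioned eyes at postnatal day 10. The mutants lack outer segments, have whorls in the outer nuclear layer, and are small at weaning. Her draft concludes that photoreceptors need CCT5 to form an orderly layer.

Whorls and stunting can arise when an essential gene is also lost outside photoreceptors. Her driver recombines in the retinal pigment epithelium (RPE) and parts of the brain, which need CCT5 too. She should repeat the cross with the 219-kb BAC-Crx-Cre, confirming with a tdTomato reporter that it spares the RPE. Layering and growth may then be normal even though outer segments still fail. RPE deletion is an unproven explanation for whorls, but her claim about layering should wait until she sees whether they persist with the BAC driver.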